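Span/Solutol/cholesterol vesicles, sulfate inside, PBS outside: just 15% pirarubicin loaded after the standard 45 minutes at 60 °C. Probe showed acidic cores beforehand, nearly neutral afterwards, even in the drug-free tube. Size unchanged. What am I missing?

Your vesicles are most likely losing their gradient because 60 °C makes the membrane too leaky. The drug-free tube is the giveaway: the cores neutralised with no pirarubicin there to consume protons. That temperature suits rigid phospholipids such as DSPC, but a Span bilayer containing Solutol can let ions through when hot without changing size.

Load cooler. Split a freshly exchanged batch between room temperature, 37 °C and 45 °C, with 60 °C as the control, and sample at 5, 15, 30 and 60 minutes. Chill the samples and remove free drug straight away. Pirarubicin crosses membranes more readily than doxorubicin, and even mild warming can make these vesicles leak, so my first bet would be room temperature for about 30 minutes. Run drug-free probe tubes alongside, reading them all at the same temperature, and choose the condition with the best uptake while the cores remain acidic. Loading that peaks and then falls means you have incubated too long.

If uptake is still modest, compare PBS with 0.1 M Tris at pH 8 and 9 outside. Higher pH leaves more drug uncharged and able to cross, though the gain for pirarubicin is uncertain. Include vesicles with Tris on both sides, since some uptake needs no gradient, and a vesicle-free tube to check for precipitation or degradation in alkali.

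If the gradient also fades at low temperature, the composition is the next suspect. Solutol forms micelles and loosens bilayers, so halve it, watching for aggregation. Compare 35 and 45 mol% cholesterol, since more is not always tighter. If you are using Span 20 or 80, Span 60 should give a tighter membrane. Check the osmotic balance too, since a concentrated sulfate core can be hypertonic to PBS and stress a warm membrane. Adding sucrose outside to match will correct that.

If the cores stay acidic in the blank but neutralise with drug, you have then reached their capacity. Start near one mole of drug per twenty of surfactant plus cholesterol. You can also try 250 to 300 mM ammonium sulfate inside, though it may enlarge the vesicles without loading better than 120 mM. Remove external ammonium thoroughly and load immediately afterwards, because the gradient starts running down as soon as you exchange the buffer.

Should sulfate still disappoint, try 300 mM citrate at pH 4 inside and HEPES saline at pH 7.4 outside. It buffers the core more strongly, though it will still need the gentler temperature.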